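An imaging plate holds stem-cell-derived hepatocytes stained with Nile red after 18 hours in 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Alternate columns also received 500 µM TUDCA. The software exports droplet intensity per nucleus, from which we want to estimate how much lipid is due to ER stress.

A quick percent-inhibition figure could wrongly dismiss ER stress. Fatty acids alone produce signal F. Thapsigargin adds D, giving S = F + D. If TUDCA removes a fraction q of D, the treated signal is R = S − qD. The apparent inhibition, qD/S, therefore shrinks as F dominates.

Rearranging gives q = (S − R)/(S − F), which requires matched fatty-acid-only wells. However, q itself can approach zero at 200 µM palmitate, for unsettled reasons, so subtraction is insufficient. Measure F, S and R at 0, 50, 100 and 200 µM, and use the lowest load where D is clearly positive.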